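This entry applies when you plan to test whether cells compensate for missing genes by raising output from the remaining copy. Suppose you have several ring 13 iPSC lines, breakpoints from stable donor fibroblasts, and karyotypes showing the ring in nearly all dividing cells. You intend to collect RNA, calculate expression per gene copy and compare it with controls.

Dividing by the donor's copy numbers can invent compensation or conceal it. Ring-bearing iPSCs can gain and lose segments while the ring remains visible, and an unnoticed drop from two copies to one halves your estimate of output per copy.

1. Freeze cells for DNA from every RNA harvest, because numerator and denominator must describe the same population.
2. Run a copy-number array on each line, because sibling clones can differ and banding can understate changes. Include SNP probes to detect replacement of the ring by a duplicated normal homologue.
3. Review it with the donor profile and at least 25–50 banded metaphases, since the array gives average dosage and banding shows ring carriage. Check other chromosomes, as trisomy 12 or 17 can arise.
4. Calculate C = 2 × 2^L from each calibrated log2 ratio L against a two-copy reference. This supplies the mean copy number.
5. Keep donor values where they match. Elsewhere, first try the measured C as your denominator. If the genes of interest are no longer single-copy, switch to a verified clone.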